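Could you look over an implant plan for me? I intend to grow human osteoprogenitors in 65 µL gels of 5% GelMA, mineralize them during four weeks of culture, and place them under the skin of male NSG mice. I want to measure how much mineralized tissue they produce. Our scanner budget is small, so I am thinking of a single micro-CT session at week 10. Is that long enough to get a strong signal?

Most people would implant the gels straight from culture and scan late, to give the mineral time to build up. Under mouse skin, however, these gels lose their mineral and form no bone without added BMP-2. Expect a signal for about three weeks and none after about five. That timing rests on limited observation, but week 10 lies well beyond it.

The change that matters is made at surgery. Load each gel with BMP-2 as you implant it, starting at 22.5 µg in 40 µL fibrin glue. Subcutaneous tissue does not normally make bone, and BMP-2 induces it by recruiting progenitors and driving their differentiation. Mineralized volume then grows for about two months, and the implant forms bone with marrow. Describe that bone as a human-mouse hybrid, since its shell comes from the mouse.

Keep your preculture as planned, order enough BMP-2 and fibrin glue to load every gel on the day of implantation, and book your single scan for week 10.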